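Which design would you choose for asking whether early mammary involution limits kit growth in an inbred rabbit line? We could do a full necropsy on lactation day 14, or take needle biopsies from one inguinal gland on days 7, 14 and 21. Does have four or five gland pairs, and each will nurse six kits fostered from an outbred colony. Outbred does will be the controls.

Inbred young might grow badly whoever fed them, but your outbred fosters remove that worry.

Choosing between these depends on how much of a distributed supply each lets you see. Following one outlet over time gives a detailed history of that outlet, and stays blind to others that may be shutting down independently.

Kits feed from teats all along the doe. Three normal inguinal biopsies would feel like three confirmations, yet could all miss regression in the chest, and you would abandon a correct explanation.

Mice show that this is possible: thoracic #3 can involute prematurely while #4 in the same dam retains normal involution markers. Only one mutant line supports this, and the cause is unknown, so treat it as something to check in rabbits.

I'd do the necropsy. Log kit deaths and teat use beforehand, since an unsuckled gland regresses by itself. Photograph every pair, then take thoracic and inguinal glands from each doe as equally important samples, plus any that look abnormal. Process them separately and compare lines at matching positions. In each, look for loss of alveoli together with raised pSTAT3 and cleaved caspase-3 and reduced pSTAT5.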